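# Choosing a fluorescent reporter for a drug-loaded nanoemulsion

When you label a drug-loaded nanoemulsion, adding the drug can lower fluorescence even if the dye's spectral peaks lie far from the drug's. Curcumin (absorption/emission 420/525 nm) quenches various fluorophores, but from peak positions alone you would expect it to spare both DiD (644/665 nm) and its homologue DiR (750/780 nm). Yet a DiD emulsion can be dimmer with curcumin than without it, while DiR stays comparably bright. The evidence is limited to a single pair of batches per dye.

This contrast occurs in cell-free emulsions of 30% w/v perfluoro-15-crown-5-ether with about 5% w/v olive oil, 1.1% v/v Transcutol, 10 µM dye and nominally 1.10 mg/mL curcumin. In that composition, the usual assumption of equal brightness still holds for DiR. Whether either behavior extends to other drugs, concentrations or oils, or to cells and animals, isn't established.

One guess is that curcumin quenches DiD because its spectrum lies closer to DiD's than to DiR's. Alternatively, a dimmer batch could simply hold less intact dye, either because of curcumin or through chance differences in preparation or storage. Comparing matched emulsions is useful whichever explanation is right.

1. For each candidate dye, make drug-loaded and drug-free emulsions on the same day from one dye stock, at least in duplicate. Use your final oil and dye concentration, and keep everything else identical.

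2. Store them identically, then read them together, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Check that the ratio of loaded to drug-free signal is 1 within batch variation.

3. Check heat stability separately against samples kept at 4 °C. Both DiD and DiR lose signal in these emulsions over 72 hours at 37 °C. For DiR, replace olive oil with Miglyol 812, a medium-chain triglyceride. In curcumin-loaded emulsions with 25 µM DiR, this reduces the loss without eliminating it. Repeat the matched comparison after changing the oil. If a visible dye suits your imaging, 10 µM DiI (549/565 nm), loaded alongside DiR, keeps its signal through this incubation in either oil, though whether curcumin dims it isn't established.

For curcumin in the composition above, choose DiR over DiD. Elsewhere, keep any dye, including DiD, that gives matching signals and survives your working temperature. If DiD is reproducibly dimmer with the drug, test DiR the same way. If you must keep a dye whose signals differ, first try calibrating each formulation separately.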